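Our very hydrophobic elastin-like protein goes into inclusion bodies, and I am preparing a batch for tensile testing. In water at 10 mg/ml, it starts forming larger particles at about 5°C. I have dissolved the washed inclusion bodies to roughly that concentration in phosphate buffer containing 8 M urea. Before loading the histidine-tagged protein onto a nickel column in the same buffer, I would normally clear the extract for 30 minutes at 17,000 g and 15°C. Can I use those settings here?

Yes, use your normal clarification. Long spins drain away a hydrophobic elastin-like protein when it has begun aggregating in the liquid being centrifuged, as yours might in cold water. In that situation, a run of a couple of minutes preserves more of it. Your extract, however, contains 8 M urea. Even 4 M can raise the transition far above room temperature, so the onset you measured in water does not apply to this tube.

Make sure the inclusion bodies have had time to dissolve, then spin for the whole half hour at 15°C. Thorough removal of debris protects the column, and stopping early would offer little extra product. Decant the supernatant, filter it if any particles remain, and load it onto resin equilibrated in the same buffer. Keep urea in the wash and elution buffers, and save the usual fractions for a gel.

You can expect essentially all of the dissolved protein to be available for loading, so choose the resin volume on that basis.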